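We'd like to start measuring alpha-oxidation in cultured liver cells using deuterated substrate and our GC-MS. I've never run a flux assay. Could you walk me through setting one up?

I'd feed deuterated phytanic acid and measure labelled pristanic acid. Choose a label that survives loss of the first carbon, such as the methyl-labelled d3 form, and an internal standard distinguishable from both substrate and product.

Grow cells to near confluence in triplicate T25 flasks. Complex the substrate to fatty-acid-free BSA and add it in low-serum medium. Pilot 10, 25 and 50 µM for 24, 48 and 72 hours, then choose conditions where product rises linearly and cells stay healthy. Include time-zero, cell-free and substrate-free controls, plus PHYH-deficient cells if available.

Collect cells and medium, reserve some lysate for protein, and add internal standard. Saponify to release esterified fatty acids, acidify and extract into hexane. Dry thoroughly, derivatise with MTBSTFA and use selected ion monitoring of the M-57 ions against a calibration curve. Pentafluorobenzyl esters are more sensitive if you have negative chemical ionisation. Report pmol product per hour per mg protein.

Pristanate is itself consumed by beta-oxidation, so its accumulation underestimates flux. If your treatment could affect that step, measure labelled pristanate breakdown in parallel, or use carbon-1 radiolabelled phytanate and count both CO2 and formate.

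Before buying substrate, check PHYH expression, since some liver lines have little. HepG2 is suitable, with normal skin fibroblasts as a positive control. Avoid the line called IHH unless your stock shows punctate peroxisomal thiolase staining, as it lacks PEX7, the receptor that imports both thiolase and PHYH. Measure cellular labelled phytanate too, so poor uptake isn't mistaken for slow oxidation.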